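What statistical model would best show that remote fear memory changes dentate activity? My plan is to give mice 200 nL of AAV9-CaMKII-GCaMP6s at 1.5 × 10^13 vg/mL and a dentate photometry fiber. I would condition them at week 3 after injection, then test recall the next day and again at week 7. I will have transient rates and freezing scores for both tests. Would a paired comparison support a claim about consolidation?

It would not with that injection, because memory age would be tangled with seizure history. Full-dose GCaMP6s in the dentate causes repeated generalized seizures and some deaths. Without an optical implant they cluster at weeks 6–8, right on your remote test. With a fiber they can appear at weeks 2–4, around conditioning. Pairing cannot separate that from consolidation.

Switch to GCaMP6f, or dilute your stock to about 2 × 10^11 vg/mL, which is 1:75 at your titer, and inject 200 nL. Either nearly eliminates seizures in mice without optical implants. Whether that carries over fully to yours needs checking, along with signal quality. In the first animals, collect video, EEG and EMG for 24–48 hours weekly from week 2 through at least week 10. Also search the photometry for a slow build-up, rapid rise, long plateau and decline, remembering that short tests can miss these.

Add unconditioned mice recorded at the same times after injection, and analyze seizing animals separately. Use GCaMP6f, and rest your claim on the group-by-time interaction in a mixed model.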